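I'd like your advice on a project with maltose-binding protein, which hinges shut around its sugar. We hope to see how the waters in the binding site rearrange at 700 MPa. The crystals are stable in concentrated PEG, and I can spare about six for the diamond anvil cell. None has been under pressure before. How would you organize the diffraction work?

Most people would compress straight to the target, and you should start that way too. Take images as you climb. If the crystal arrives with good diffraction and steady cell dimensions, just collect.

If the pattern dies, note the pressure and repeat with a second crystal. Even a matching failure need not be the ceiling. One crystal form of the switch protein H-Ras, also in concentrated PEG, loses all diffraction on a continuous climb but diffracts well at higher pressures after a night spent well below its transition. The cause is unknown, and for your protein this is only a possibility to test.

To test it, leave a third crystal overnight at about two-thirds of the failure pressure, then continue upward. That fraction is a first guess, and would mean 300 MPa for a failure at 450 MPa.

You can also leave a failed crystal at 700 MPa overnight and probe an unexposed region. Recovery would mean that waiting at the target suffices.

Adopt whichever wait yields usable data. If neither does, spend the remaining crystals on a much slower ramp or a different medium.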